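Seeing a protein hold on to RNA in the strong detergent Empigen, a hasty reader would assume that the two touch directly. But the exon junction complex, which marks spliced RNA, locks shut around the strand. Even its indirectly bound members survive the wash and bring RNA with them.

Collagen IV springs a related surprise. When tissue support layers are dissolved with a collagen-cutting enzyme, it ought to become hard to see by mass spectrometry. It stays prominent, probably thanks to its resistant ends. Each time, a sturdy part preserves a signal that seemed doomed.

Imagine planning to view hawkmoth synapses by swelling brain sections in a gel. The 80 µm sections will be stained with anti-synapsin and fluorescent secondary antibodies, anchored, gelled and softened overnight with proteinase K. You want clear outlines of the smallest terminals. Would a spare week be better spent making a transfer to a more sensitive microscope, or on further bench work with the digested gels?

Buying sensitivity is attractive if the enzyme has destroyed every antibody target. But an antibody recognises only a tiny patch, and anchored scraps might persist as collagen's ends probably do. A better detector would merely collect more light from an underlabelled specimen.

Try the bench first, because unlike those other signals, this one needs fresh label. In honeybee sections, a second antibody round after digestion can brighten images considerably, though the evidence is qualitative and moths need testing. Rinse out the enzyme with buffered saline, repeat the original primary incubation, wash, and add secondary at 1:250 for two days at 4 °C. Then expand, and compare with once-stained and no-primary gels from the same brain.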